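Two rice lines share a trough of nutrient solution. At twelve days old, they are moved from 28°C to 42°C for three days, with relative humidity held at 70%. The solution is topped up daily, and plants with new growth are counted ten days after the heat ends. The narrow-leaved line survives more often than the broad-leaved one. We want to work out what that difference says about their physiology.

Each death arises from heat injury, shoot dehydration, or both. Shoot water changes at the rate of uptake minus transpiration, and submerging the roots does not make uptake unlimited.

Transpiration scales roughly with stomatal conductance times vapor pressure deficit. For leaves near air temperature T, in °C, that deficit is 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100) kPa. The transfer raises it from 1.1 to 2.5 kPa. Lines with equally heat-resistant cells can therefore differ in survival through water loss alone.

As RH approaches 100, the deficit approaches zero while the heat remains. Survival should then rise, provided dehydration matters more than the lost cooling.

It follows that we should test both lines at both humidities, choosing a duration that avoids complete death or survival. Calculate the between-line survival gap in each atmosphere. Its decline near saturation implicates water retention, and any remainder suggests other defenses.

The premise has narrow experimental support, so check it: leaves in drier air should hold less water without being hotter.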